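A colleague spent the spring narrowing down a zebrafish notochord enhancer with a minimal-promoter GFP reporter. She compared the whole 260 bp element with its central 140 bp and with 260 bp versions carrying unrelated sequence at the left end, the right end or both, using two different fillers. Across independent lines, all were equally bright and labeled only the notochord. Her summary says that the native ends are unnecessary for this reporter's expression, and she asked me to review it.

Most people would start by comparing the short fragment with the whole element and accepting the match. Here that reading is right. It can mislead when trimming is the only evidence, especially if expression has faded or spread, because a core that works alone may be silent between substituted flanks. She also replaced the ends at constant length, singly and together, and both strength and specificity survived. Deletion and substitution therefore agree. I would approve the summary as written, since it concerns only the reporter, and move on to mapping the central 140 bp.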